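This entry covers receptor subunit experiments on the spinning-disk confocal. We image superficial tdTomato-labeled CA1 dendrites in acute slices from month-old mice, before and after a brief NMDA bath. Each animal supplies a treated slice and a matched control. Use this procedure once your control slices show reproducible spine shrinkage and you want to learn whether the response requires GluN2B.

Use 2 µM conantokin-G, a competitive antagonist at the GluN2B glutamate site. Agonist binding drives shrinkage without ion flow, so the allosteric inhibitor Ro 25-6981 can halve the current and still give a false negative.

1. Soak paired slices in peptide or vehicle for 40 minutes before recording, and continue throughout, because washout would free the binding site.
2. Image about 15 spines every 4 minutes for 30 minutes. Reject fitted baseline drift above 7%, which could obscure this small effect.
3. Deliver 20 µM NMDA for 3 minutes, then follow the spines for an hour to capture lasting change.
4. Divide each spine's background-subtracted, brightness-corrected integrated fluorescence by its baseline mean to estimate relative volume.
5. Compare paired slices at 50–60 minutes, counting animals as replicates because neighboring spines are not independent. Substantial protection supports GluN2B dependence.
6. Check that D-APV prevents shrinkage and MK-801 spares it, to verify that your preparation works without ion flow.
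7. Seek genetic confirmation, because the peptide also inhibits GluN2A/GluN2B assemblies and its selectivity is only partly known.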